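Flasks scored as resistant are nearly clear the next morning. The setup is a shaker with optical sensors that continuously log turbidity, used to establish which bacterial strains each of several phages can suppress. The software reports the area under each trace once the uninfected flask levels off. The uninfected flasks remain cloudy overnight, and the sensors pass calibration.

Most people would first repeat the run with more phage, but that changes the test and leaves the scoring problem in place. Lysis that begins after the reference flask plateaus falls outside the software's calculation. Export the blank-corrected traces and integrate them all from infection to hour 24. Treat an infected-to-reference area ratio under 0.8 as susceptibility, if that is beyond normal flask variation. Log the first time the running ratio goes under 0.8 separately, to describe speed. Confirm new hits by plating purified phage, and try longer runs if clearing is still underway.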